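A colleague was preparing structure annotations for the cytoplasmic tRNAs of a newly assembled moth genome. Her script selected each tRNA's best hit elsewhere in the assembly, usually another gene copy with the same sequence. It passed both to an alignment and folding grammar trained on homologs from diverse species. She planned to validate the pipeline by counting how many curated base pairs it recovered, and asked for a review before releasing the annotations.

Inputs like these arise because tRNA genes often occur in many identical copies, which a best-hit search ranks first. In effect, the script folds most targets against themselves.

That choice can do harm. A grammar trained across species may associate conservation with pairing, and two identical genes offer perfect conservation in loops as well as stems. It then proposes additional pairs without recovering more real ones. Her validation would look normal, although the share of predictions that are correct could be as much as ten points or so below that of single-sequence folding.

Before release, she should do the following.

1. Fit the pairwise grammar and its single-sequence parent to one set of structures, so that training differences cannot explain the outcome.

2. Run every curated tRNA alone, with its duplicate, and with a diverged homolog. Assess only that tRNA's structure.

3. Alongside sensitivity (correct/reference pairs), report positive predictive value, or PPV (correct/predicted pairs). This is the essential addition. Sensitivity divided by PPV gives the number of calls per reference pair. If duplicates push it up while sensitivity holds still, the model is overcalling. If they cost much sensitivity, she should check the code.

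4. Using the emission tables, divide the probability that a base pair stays unchanged by the product of the probabilities that each of the two bases stays unchanged when unpaired. Anything above one points toward a pairing reward for identity, although transitions matter too.

5. Replace the best-hit rule with a search for homologs at about 55–80% identity, refining that window by binning curated cases by identity. Targets with only identical partners should be folded alone.

The evidence for this bias comes from a single model, and its cause is likely but unproven. Its extension to almost identical gene copies is also uncertain, so those deserve their own bin.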